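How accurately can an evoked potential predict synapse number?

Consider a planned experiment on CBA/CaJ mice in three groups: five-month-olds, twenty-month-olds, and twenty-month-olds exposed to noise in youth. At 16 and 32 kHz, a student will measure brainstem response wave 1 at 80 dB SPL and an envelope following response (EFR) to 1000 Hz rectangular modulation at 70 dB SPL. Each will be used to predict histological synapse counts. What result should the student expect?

Both measures will track the loss, and the EFR should predict it more accurately. That ranking depends on the level chosen for the brainstem response. Turn the tone pips down to 60 dB SPL and the two tests come out roughly even.

In round terms, estimates from wave 1 at 80 dB will be off by two and a half synapses per inner hair cell, and those at 60 dB by two. A model containing both the 60 dB amplitude and the EFR will do a little better than either alone. These expectations apply to broad loss pooled across ages, and need checking before use within one age group.

Obtaining the better estimate takes one further recording per frequency. Deliver 5 ms pips at 60 dB SPL until 512 artifact-free sweeps have accumulated, and measure wave 1. Fit counts to each candidate measure, then score all the fits on the same held-out mice.

As designed, the experiment would understate what the brainstem response can do. The student should add the 60 dB recording before ranking the tests.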